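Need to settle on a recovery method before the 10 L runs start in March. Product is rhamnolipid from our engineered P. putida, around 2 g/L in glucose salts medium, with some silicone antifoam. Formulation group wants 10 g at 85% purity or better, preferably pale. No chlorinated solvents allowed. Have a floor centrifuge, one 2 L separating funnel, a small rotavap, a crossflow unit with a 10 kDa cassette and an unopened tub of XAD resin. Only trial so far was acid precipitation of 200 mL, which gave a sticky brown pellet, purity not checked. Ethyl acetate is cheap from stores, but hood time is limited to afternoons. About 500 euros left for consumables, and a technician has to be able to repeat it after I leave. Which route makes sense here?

I'd use acid precipitation, then extract the pellet with ethyl acetate and decolourise with carbon. A sticky brown pellet is normal, and this route suits your funnel and hood time. Each run holds about 20 g, so plan on pooling two in case recovery falls below half.

Spin out the cells, acidify to pH 2 to 2.5, chill overnight and spin at about 10,000 g for 20 minutes. Wash the pellet with cold acidified water and extract three times with 400 mL of ethyl acetate. Wash with brine, dry over sodium sulfate, stir with 2 to 4 g of activated carbon for 30 minutes, filter through Celite and evaporate at 40 °C. Expect a syrup or gum.

Silicone will follow the product, so minimise antifoam. If purity falls short, load onto about 200 g of silica, wash with heptane containing increasing ethyl acetate, and elute with 10 to 20% methanol in ethyl acetate, following by TLC.

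If precipitation leaves much behind, try shaking the supernatant for 30 minutes with a fifth of its volume of ethyl acetate, though that means about eight funnel loads. Aim for pH 3, since much more or less acid can trap product between the layers. Your optimum may differ, so check recovery in the solvent itself. XAD is the other fallback, though it also binds pigment. I'd skip crossflow because silicone fouls membranes.

Before March, have the technician run 1 L and write up the method. Spend the money on carbon, silica and a purity assay by HPLC or quantitative NMR, agreed with formulation. Ask too whether they want the free acid or sodium salt.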